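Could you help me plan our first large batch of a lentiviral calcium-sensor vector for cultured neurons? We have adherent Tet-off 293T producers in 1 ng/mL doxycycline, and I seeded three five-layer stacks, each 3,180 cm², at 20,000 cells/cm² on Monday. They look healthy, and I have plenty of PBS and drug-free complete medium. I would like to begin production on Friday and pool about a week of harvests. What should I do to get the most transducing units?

Leave the PBS on the shelf. Rinsing is tempting, but it probably loosens these cells, and you are likely to get a smaller, less predictable pool.

On Friday, at 96 hours, empty each stack gently. Straight away, slowly add about 640 mL of warm, doxycycline-free complete medium, even out the layers, and incubate. If 10 mL of old medium remains, the drug falls to 1 × 10 / 650, or about 0.015 ng/mL. Feeding will take care of the rest.

On Saturday, throw away the supernatant and refeed. Start harvesting on Sunday, and keep collecting and refeeding daily until large numbers of cells come away. Titer every harvest and count the cells floating in it. Don't worry about a modest first titer. What counts is titer × volume, summed over all harvests and divided by 3,180 cm² for each stack.

I can't say how much you will gain, because the evidence is slim and may not carry across lines. To check yours, especially if intact layers are slow to produce, run rinsed and unrinsed replicates side by side.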